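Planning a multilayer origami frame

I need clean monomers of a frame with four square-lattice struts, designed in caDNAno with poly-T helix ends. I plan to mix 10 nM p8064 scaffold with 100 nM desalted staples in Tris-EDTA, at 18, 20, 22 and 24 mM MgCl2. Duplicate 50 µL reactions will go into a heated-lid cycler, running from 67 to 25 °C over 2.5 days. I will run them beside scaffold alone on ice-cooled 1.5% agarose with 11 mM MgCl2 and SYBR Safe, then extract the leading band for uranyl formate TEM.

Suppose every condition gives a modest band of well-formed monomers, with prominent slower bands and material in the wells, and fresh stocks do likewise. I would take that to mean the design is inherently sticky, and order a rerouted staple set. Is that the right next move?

Slower bands and full wells tell me that structures are joining together, but not why. Blunt-end stacking is a common cause, although the poly-T ends should largely suppress it. A tenfold staple excess makes staple shortage unlikely, and desalted staples are normally adequate. Fresh stocks argue against a bad preparation, the heated lid limits evaporation, and a cooled magnesium gel should preserve folded objects. The well-formed monomers also show that the routing can produce the intended shape.

What troubles me is how alike the conditions are. High magnesium and ramps lasting days suit dense multilayer blocks, where closely packed helices need strong charge screening and time to escape misfolded states. A frame with four struts may have less buried interior and more exposed surface, so it could fold with less salt and in much less time. Its struts also offer opportunities for partly folded frames to interlock or become bridged by staples.

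All four magnesium concentrations lie between 18 and 24 mM, a narrow range at the high end. The same screening that packs helices within one frame also weakens repulsion between frames, so every reaction could be above the aggregation threshold. Every reaction also shares the same 2.5-day ramp, including many hours at temperatures where weak contacts between particles can persist. Repeating this with fresh stocks reproduces those conditions without testing them. The design might be sticky, but this experiment cannot distinguish that from an unsuitable folding recipe, and an expensive new staple set could behave identically.

I would hold the order and run one more screen with two changes. Extend magnesium downwards, roughly 8 to 16 mM, keeping 20 mM as a reference, and compare the existing ramp with a shorter one, roughly 60 to 40 °C over several hours. Rerouting becomes reasonable if aggregates dominate wherever the frame folds properly. I am confident that redesigning now risks wasted effort, though only moderately sure that milder conditions will solve the problem.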